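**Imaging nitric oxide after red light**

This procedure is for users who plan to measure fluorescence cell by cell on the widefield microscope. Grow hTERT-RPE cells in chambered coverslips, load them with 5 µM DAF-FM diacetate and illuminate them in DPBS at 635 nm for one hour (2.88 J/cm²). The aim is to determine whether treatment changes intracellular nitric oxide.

A quick run in unsupplemented DPBS would suggest that these cells cannot respond, when the outcome depends on their fuel.

1. Add 8 mM sodium pyruvate, because light raises the signal with pyruvate, leaves it unchanged without substrate and lowers it with succinate. The mechanism is unresolved.
2. Pair exposed and foil-covered chambers in identical buffer, because baselines are severalfold dimmer without pyruvate.
3. Image immediately and an hour later at fixed settings, so raw intensities are comparable.
4. Test alternative fuels alongside pyruvate, since they are not interchangeable. Keep pyruvate unless your alternative gives a cell-dependent rise.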